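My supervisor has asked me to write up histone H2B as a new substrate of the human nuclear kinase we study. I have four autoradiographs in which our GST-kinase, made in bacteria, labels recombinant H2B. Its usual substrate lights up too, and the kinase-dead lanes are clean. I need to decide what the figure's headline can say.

Bands like these arise either from intrinsic activity or from extra specificity peculiar to a GST preparation. Both leave the usual substrate labelled and the dead mutant blank, so my controls can't choose between them. I'll cleave half a batch, remove GST and protease, and mock-treat the remainder. Then I'll assay both halves on both substrates, at equal molarity in the linear range. If the background-corrected ratio of H2B to usual substrate holds, I can credit the kinase in vitro. If H2B labelling alone disappears, my headline must credit the tagged preparation.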